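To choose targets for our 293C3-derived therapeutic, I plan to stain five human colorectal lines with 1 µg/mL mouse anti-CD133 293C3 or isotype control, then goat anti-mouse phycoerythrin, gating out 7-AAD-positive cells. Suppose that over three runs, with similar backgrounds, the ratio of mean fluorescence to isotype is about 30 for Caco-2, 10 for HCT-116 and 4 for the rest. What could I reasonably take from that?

The signal counts primary antibody retained on intact cells, so each step can be examined for whether it would treat the lines unequally. Detachment comes first. Proteases can trim surface epitopes, and tightly adherent Caco-2 cells may need longer exposure than the others. That would tend to lower the highest signal, however, so it is a poor explanation for Caco-2 leading. Brief, consistent harvesting should preserve differences of this size.

The primary antibody raises a different issue. CD133 is heavily glycosylated, and epitope accessibility can vary with cell type and differentiation, so another clone might give different ratios. Reversing the order would require a roughly threefold difference in recognition between neighbouring groups. That is conceivable for a claim about total protein, but it hardly matters for this decision: the therapeutic derives from 293C3, so CD133 hidden from this clone should also be hidden from the drug. At about 7 nM, the stain is also likely to occupy most accessible sites for a high-affinity antibody.

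The remaining reagents offer little room for distortion. The secondary can cross-link and cap antigen, but ordinary cold staining limits uptake, and its amplification applies to every line. These epithelial cells generally lack conventional Fc gamma receptors, while 7-AAD removes sticky dead cells and its overlap with phycoerythrin is handled by routine compensation. Autofluorescence and nonspecific binding could skew a ratio through its denominator, but the similar backgrounds answer that concern. Caco-2 clumps could inflate the mean, although a standard singlet gate removes them.

The reasonable reading is that all five lines display the 293C3 epitope, with Caco-2 high, HCT-116 intermediate and the other three low but positive. Caco-2, HCT-116 and one low line would make a sensible target panel. The ratios describe relative average binding per cell, so they do not give molecule counts or guarantee the order of killing, and the histograms will show whether a low mean reflects uniformly dim cells or a positive subset.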